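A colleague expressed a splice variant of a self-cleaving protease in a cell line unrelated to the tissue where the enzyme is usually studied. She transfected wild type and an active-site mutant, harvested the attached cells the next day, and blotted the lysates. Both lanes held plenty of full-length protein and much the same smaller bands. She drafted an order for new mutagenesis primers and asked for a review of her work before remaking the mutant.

Most people would remake the mutant first, reasoning that a dead protease should stay intact. That follows only if self-cleavage dominates processing. Splicing can change the rate of autolysis, and the mutant still offers its cleavage sites to the host's enzymes. A correct mutant can thus resemble the wild type on a blot while having very different effects on cells.

She should hold the order, confirm the existing plasmid's sequence, and check whether autolysis was ever demonstrated with an inactive mutant of this isoform in these cells. Next, she should run empty vector, wild type and mutant at matched times, keeping floating cells as separate samples, since an active protease may detach the cells that express it. A parallel sample lysed directly in denaturing buffer will test for breakdown during extraction.

The useful number is fragment signal divided by fragment plus full-length signal. Equal values point to other proteases, though they identify none, and a partial fall in the mutant suggests both routes. Whether the mutation worked is best judged by cleavage of a substrate.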